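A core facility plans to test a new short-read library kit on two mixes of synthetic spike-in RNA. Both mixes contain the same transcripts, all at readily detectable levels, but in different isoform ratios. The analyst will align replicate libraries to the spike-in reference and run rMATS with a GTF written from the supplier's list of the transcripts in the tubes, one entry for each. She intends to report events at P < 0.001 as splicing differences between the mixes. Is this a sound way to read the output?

A hasty rMATS report can include splice structures that the sample does not contain, even at a strict cutoff. That problem arises when the annotation lists unexpressed isoforms, since the program builds candidate events from them too. It is the reason to compare a broad annotation with an expressed-only one and inspect the additional calls. Here, however, the GTF lists exactly what is in the tubes. The two annotations would be identical, and false structures should be essentially absent. The analyst should run rMATS as planned and take the calls at her cutoff.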